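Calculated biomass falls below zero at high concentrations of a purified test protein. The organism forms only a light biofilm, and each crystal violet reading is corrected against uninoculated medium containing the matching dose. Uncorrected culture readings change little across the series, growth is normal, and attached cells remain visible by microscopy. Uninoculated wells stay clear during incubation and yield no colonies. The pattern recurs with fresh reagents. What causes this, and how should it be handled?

The likeliest cause is that the protein adsorbs to the plastic and binds crystal violet, inflating the blanks. Subtraction assumes the same background in sterile and inoculated wells, but bacteria may degrade the protein, bind it in suspension or compete with it for the surface. The blank then overcorrects, and a light biofilm is easily pushed below zero. Contamination is effectively excluded, and the negative values are not evidence of inhibition.

Plot the raw blanks and cultures against dose. With flat culture readings, the blanks must be rising, and staining wells containing protein in buffer alone will show whether the protein is sufficient. If the staining needs medium, suspect a fine deposit of protein with medium components, which can form without visible cloudiness. Include a matching series of storage buffer in case an additive is responsible. Protein incubated in cell-free spent medium will help show whether culture products reduce the background.

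For the existing data, don't set the negatives to zero. Recalculate with sterile medium plus buffer as the common blank, and compare treated with buffer cultures across independent experiments. If they are similar, report no detectable change in staining, and show the protein-only wells separately as an interference control. Check that buffer cultures clearly exceed the common blank, or there is too little biofilm to detect inhibition.

The flat raw readings don't prove a lack of effect, because stained protein could be masking some loss of cells. At each dose, let D be treated minus buffer cultures, and I be sterile protein minus sterile buffer wells. Assuming anywhere from none to all of that background persists in cultures, the true effect lies between D − I and D, apart from sampling error.

To resolve this, use a readout that measures cells directly. I'd rinse the wells, recover attached cells by scraping or bath sonication into a fixed volume of PBS, and count colonies, checking by microscopy that removal is comparable across doses. Untreated, middle and top doses in three independent experiments would be a good start. If the protein clumps the cells, image coverage with a DNA stain such as SYTO 9 instead, again with protein-only controls.

If you need crystal violet for throughput, try longer incubation or a medium that strengthens the biofilm, and favour doses where the protein-only wells stay near baseline. Switching to safranin is unlikely to help, since it can stain deposited protein too.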